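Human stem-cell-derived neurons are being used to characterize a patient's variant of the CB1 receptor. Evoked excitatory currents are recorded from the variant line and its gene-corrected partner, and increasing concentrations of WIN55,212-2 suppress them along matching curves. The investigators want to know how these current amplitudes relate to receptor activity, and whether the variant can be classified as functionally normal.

Start with occupancy, p = A/(A + K), where A is agonist concentration and K its dissociation constant. Let τ combine receptor abundance, coupling and ligand efficacy. Downstream signaling saturates, so fractional response is τp/(1 + τp). The plateau is therefore τ/(1 + τ), and EC50 is K/(1 + τ).

For efficacious WIN, τ is large and the plateau barely registers losses. For a partial agonist, τ is small and the plateau falls almost proportionally. Pure receptor loss should still raise WIN's EC50, but ligand-specific coupling changes need not. WIN's entire curve can thus survive while endocannabinoid signaling nearly disappears.

It follows that you must test endogenous 2-AG, starting at 0.1–10 µM, and the partial agonist THC at 0.01–1 µM. Stimulate at 0.1 Hz, as higher rates diminish partial-agonist inhibition. Fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude). Higher EC50s or lower plateaus for both indicate reduced function, without establishing receptor number.

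Reserve is assumed here, and experimental support varies across labs. Check the prediction by running all three ligands in both lines.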